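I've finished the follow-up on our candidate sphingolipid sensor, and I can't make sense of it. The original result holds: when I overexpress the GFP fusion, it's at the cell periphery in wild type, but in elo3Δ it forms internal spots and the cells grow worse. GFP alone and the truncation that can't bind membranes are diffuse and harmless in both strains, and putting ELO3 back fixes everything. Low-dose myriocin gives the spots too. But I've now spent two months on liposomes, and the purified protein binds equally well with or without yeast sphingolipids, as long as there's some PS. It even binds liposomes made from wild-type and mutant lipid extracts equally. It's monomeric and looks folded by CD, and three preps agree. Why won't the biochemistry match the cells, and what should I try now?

Both results may be right. My best bet is that these cells mishandle overexpressed membrane proteins generally. Both elo3Δ and myriocin can drive even inert, membrane-anchored GFP into spots, so no sphingolipid recognition is needed. Your soluble controls and ELO3 rescue can't exclude this. Alternatively, your protein follows PS or anionic surfaces that have moved, which extract liposomes would miss because they lose leaflet asymmetry and organelle identity.

I'd pause the protein preps and try these in order:

1. Fuse the last nine residues of Ras2 or Ste18 (ideally try both) to GFP's extreme C terminus. Match your protein's vector, promoter and abundance, and confirm it's peripheral and harmless in untreated wild type. Then test elo3Δ and myriocin, scoring spots and growth separately, since spots can accompany little toxicity. Compare each construct's ratio of perturbed to unperturbed growth.
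2. Image the PS reporter Lact-C2 in wild type, elo3Δ and myriocin-treated cells, with and without your protein. Redistribution without your protein, plus colocalization with it, fits PS following. If PS looks normal, check PI4P and PI(4,5)P2 reporters.
3. Compare the spots with an FM4-64 time course and Sec7. Overlap suggests endosomes or Golgi, whereas Hsp104 recruitment suggests aggregates.
4. Lower expression and use monomeric GFP. If the phenotypes vanish, suspect overload or tag-driven clustering.
5. Test cho1Δ, supplemented with ethanolamine or choline. Losing peripheral signal would support PS dependence in cells.

If your protein responds more strongly than anchored GFP, that excess may be specific, so return to liposomes with limiting PS and full binding curves, since saturation can hide a preference. Otherwise, drop the sensor label and pursue how sphingolipids control membrane targeting.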